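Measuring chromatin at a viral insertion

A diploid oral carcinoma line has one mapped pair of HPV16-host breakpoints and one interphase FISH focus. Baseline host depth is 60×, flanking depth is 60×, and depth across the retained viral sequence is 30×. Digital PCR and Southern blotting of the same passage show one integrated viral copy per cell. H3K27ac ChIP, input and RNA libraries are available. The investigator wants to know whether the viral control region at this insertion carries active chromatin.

Viral reads can be assigned directly to this insertion. Such assignments become unsafe in lines with many copies, where a virus-only tandem array may go undetected alongside a mapped array of alternating viral and host DNA. Viral signal then averages over both. Here, independent measurements establish one copy per cell, so no copies remain to form another array. Fiber-FISH and partitioning of band intensities are unnecessary, and the ordinary analysis applies.

1. Record the copy number. Ploidy × viral depth / baseline host depth gives 2 × 30 / 60 = 1, in agreement with the PCR and blot. The flanks give 2 × 60 / 60 = 2, as expected for unamplified host DNA.

2. Align ChIP and input reads to a reference containing both the human and viral genomes. Apply the same quality and duplicate filters to each library, and restrict the viral analysis to the retained sequence.

3. Count fragments over the viral control region and divide each count by its library's total mapped fragments. Divide the normalized ChIP value by the normalized input value to obtain enrichment.

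4. Compare that enrichment with known active and inactive host regions, and check that replicates agree. A single copy supplies relatively few input reads, so use a window wide enough to give a stable denominator.

5. Inspect junction-spanning fragments and adjacent DNA to see whether the mark extends into the host sequence. Junction fragments belong to the integrated allele, whereas ordinary flanking reads also come from the other homolog.

6. Examine E6/E7 RNA and virus-host fusion transcripts to determine whether the insertion is transcribed. Both must originate from this copy.

Report the enrichment as a property of the mapped integrant. If it is reproducibly well above that of inactive regions, conclude that the control region at this site carries a mark of active chromatin.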